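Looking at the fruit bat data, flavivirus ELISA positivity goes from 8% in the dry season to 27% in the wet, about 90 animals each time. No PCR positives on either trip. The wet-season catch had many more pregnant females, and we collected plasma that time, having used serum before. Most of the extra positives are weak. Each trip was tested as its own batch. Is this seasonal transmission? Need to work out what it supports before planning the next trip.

It could be, but these data don't yet show it. The rise from roughly 7 to 24 positives is unlikely to be chance, but season changed together with batch, sample type and the animals caught. With mostly weak extra positives, my first bet is a batch or plasma effect. The negative PCRs say little either way, because flavivirus viraemia is brief.

Look first at the raw distributions. If the whole negative population has shifted towards the cut-off, that suggests an artefact, and shifted controls would point to batch. Then rerun both trips' samples, blinded and intermixed, on one kit lot. If the gap disappears, it was batch. If it remains, you still need paired serum and plasma from 20 to 30 bats, using the same anticoagulant and including weak reactors. Spiking a positive into negative serum and plasma is a useful stopgap.

Next, consider the catch. Pregnant females are adults with more years of exposure, and may have arrived from other roosts. Compare seasons within adult males and within non-pregnant adult females, keeping any model small given only about 31 positives. A rise confined to pregnant females suggests demography or physiology.

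Send the positives and about 20 negatives for neutralisation against the flaviviruses plausible locally. A confirmed rise within comparable groups would support exposure between trips, although one pair of trips cannot establish seasonality. For now, you can report higher flavivirus ELISA reactivity in the wet-season sample, with the cause unresolved.

Next trip, use serum throughout, collect the paired plasma subset, and record age, forearm length and reproductive status. Mark the bats and target juveniles old enough to have lost maternal antibody, which can last six months or more. Positives among them, or seroconversion in recaptures, are your best evidence of recent transmission. About 90 per trip is adequate for a difference this large, but aim to sample the same roosts over two annual cycles, with the same weak positive control on every plate.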